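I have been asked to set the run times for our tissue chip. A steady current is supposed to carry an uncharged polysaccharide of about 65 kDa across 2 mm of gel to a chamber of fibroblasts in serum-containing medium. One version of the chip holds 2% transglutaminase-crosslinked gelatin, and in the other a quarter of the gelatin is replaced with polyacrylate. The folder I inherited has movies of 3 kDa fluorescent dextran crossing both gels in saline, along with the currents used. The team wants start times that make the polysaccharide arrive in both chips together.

Travel time is distance divided by mobility and field, so the schedule rests on which mobility I use. The movies describe a molecule about a twentieth the mass of our cargo. Can I at least borrow the ratio between gels?

Not safely. Size matters even at 2% polymer, and it can act in opposite directions. Near our cargo's size, mobility could be about half the small-dextran value in gelatin, yet half again as high in the blend. One chip would take twice as long as planned while the other finished in two thirds of the time. Different pore structures may be responsible, but that is unconfirmed and findings vary between labs, so I need to check our own gels.

1. I will run neutral 3, 10 and 70 kDa dextrans in both recipes, with at least three channels each. The largest matters most because it stands in for the cargo.
2. I will use the fibroblast medium, since serum can slow transport considerably.
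3. I will measure each gel's resistance R and calculate E = IR/L from current I and channel length L. The same current will give different fields.
4. I will follow each front with the field on, then equally long with it off to estimate diffusion, and take μ = (v_on − v_off)/E.
5. I will plot μ against size and calculate S = μ_70/μ_3 for each gel. Because ratio_70 = ratio_3 × S_blend/S_gelatin, a single ratio serves only if the S values agree within error.
6. If the largest dextran is fastest in the blend, I will check it for residual charge, remembering that the effect may be real.

Then I can estimate each time as t = 2 mm/(μ_70 × E), in consistent units, and stagger the starts by the difference. I will also recheck resistance during long runs, because a rise could mean polyacrylate is escaping.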